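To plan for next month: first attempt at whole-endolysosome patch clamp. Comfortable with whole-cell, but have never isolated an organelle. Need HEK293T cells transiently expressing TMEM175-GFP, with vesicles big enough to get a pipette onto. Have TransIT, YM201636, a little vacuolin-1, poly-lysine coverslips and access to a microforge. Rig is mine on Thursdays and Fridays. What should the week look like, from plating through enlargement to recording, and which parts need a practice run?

I'd transfect on Tuesday and enlarge overnight before each rig day.

- On Monday, plate into six-well plates to reach 60 to 70% confluence the next day.
- On Tuesday, transfect 1 to 2 µg per well with 3 µL TransIT per µg.
- On Wednesday, reseed sparsely onto poly-lysine coverslips. That evening, treat Thursday's with 0.8 µM YM201636, and a couple with 1 µM vacuolin-1 as a fallback. YM201636 can precipitate with transfection reagents, so although reseeding probably removes most of the residue, wash gently three times with complete medium before dosing.
- On Thursday, wash out the drug one coverslip at a time and patch GFP-rimmed vacuoles, ideally 3 µm or larger, within about an hour. Wash and treat Friday's coverslips that evening.
- On Friday, repeat, including GFP-only controls, since HEK293T cells have some endogenous TMEM175.

Three parts deserve a practice week:

- Compare both drugs at two hours and overnight, checking vacuole size and cell health.
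- Practise fire-polishing to roughly 5 to 8 MΩ, since tip shape largely determines sealing.
- Give isolation the most time. Slice the cell beside a peripheral vacuole with a sharp pipette, nudge it out, then seal with a fresh polished one. Break in with brief voltage pulses, because whole-cell suction tends to destroy it.

Start with caesium methanesulfonate solutions at pH 7.2 on both sides, since TMEM175 conducts caesium well while most potassium channels don't. Settle your sign convention beforehand, because the pipette is now luminal.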